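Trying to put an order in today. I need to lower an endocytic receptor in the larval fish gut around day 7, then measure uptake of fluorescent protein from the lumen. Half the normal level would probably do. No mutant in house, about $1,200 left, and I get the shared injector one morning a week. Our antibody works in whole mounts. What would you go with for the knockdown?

I'd soak the larvae in an ordinary translation-blocking morpholino. The mid-intestinal enterocytes that absorb protein also take up oligo, giving partial knockdown in that segment. Few targets have been tested, so let your antibody decide.

1. Order 300 nmol, untagged, enough for 15 ml, and a control oligo. Allow roughly $600, but check the cart.
2. Soak at 20 µM from day 6 through the assay, staining at 24 and 48 hours, since stable protein falls slowly.
3. Gavage a fixed dose of fluorescent protein, use a fixed chase time, and compare that segment with control-soaked siblings. If the label survives fixation, stain those same fish.
4. Confirm any effect with a dose series and a second oligo.

If knockdown is too weak, switch to F0 CRISPR, which lasts through day 7 and needs one morning a week. Three crRNAs against separate early or essential coding exons, tracrRNA, Cas9, control guides and primers cost roughly $600 to $900, so hold the remaining money. Anneal each guide, complex it about 1:1 with Cas9, pool them, and inject 1 nl of about 5 µM total complex at the one-cell stage. Sequence about eight embryos at day 2 and stain at day 7. Expect a mixture of null and normal cells, letting you compare neighbours. Raise the dose if editing is weak, or lower it if fish develop poorly.

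Another fallback is a gavaged Vivo-Morpholino at days 5 to 6, with a matched control because the delivery group can itself harm the epithelium.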